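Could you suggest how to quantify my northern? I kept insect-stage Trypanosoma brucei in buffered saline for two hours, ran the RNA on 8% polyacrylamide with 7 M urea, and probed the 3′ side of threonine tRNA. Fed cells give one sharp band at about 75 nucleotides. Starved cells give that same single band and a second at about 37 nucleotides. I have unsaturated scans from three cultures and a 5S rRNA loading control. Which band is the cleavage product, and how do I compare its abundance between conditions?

The lower band is the cleavage product, and you can size it against a ladder as usual. Band order becomes unreliable when tRNA species differ by only a few nucleotides. For instance, tRNA-Thr lacking its CCA tail runs just above the intact form under your conditions, so a close doublet needs a test of its 3′ ends. Your two bands differ about twofold in length, which is far too large a gap for that small shift to reverse. The position and the probe both fit a 3′ half.

1. Draw equally sized boxes around the 37-nucleotide position in every lane, including the fed lanes, and subtract local background.
2. Divide each value by the 5S rRNA signal from the same lane.
3. Treat the full-sized band in the same way, and report it separately.
4. Compare fed and starved values within each culture, showing all three cultures. If the fed signal is at background, report it as undetected instead of calculating a fold change.

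You do not need a ligation or tail-repair assay to answer this question.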